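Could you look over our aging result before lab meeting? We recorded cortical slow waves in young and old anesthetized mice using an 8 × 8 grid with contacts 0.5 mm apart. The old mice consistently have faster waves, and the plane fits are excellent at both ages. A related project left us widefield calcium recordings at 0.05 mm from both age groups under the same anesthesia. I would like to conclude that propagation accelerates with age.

Test that conclusion with the imaging first. Bin the raw signals to 0.1, 0.2, 0.35 and 0.5 mm, rerun wave detection at every resolution, and calculate local speed as the inverse magnitude of the arrival-time gradient. Plot speed and planarity against spacing for each age. If older cortex carries more convoluted fronts, your grid could blend their directions, making them look straighter and faster even if they are locally slower. Excellent plane fits would be expected in that case too. Claim acceleration only if the order holds as sampling gets finer, and report a scale-dependent ranking if it flips.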